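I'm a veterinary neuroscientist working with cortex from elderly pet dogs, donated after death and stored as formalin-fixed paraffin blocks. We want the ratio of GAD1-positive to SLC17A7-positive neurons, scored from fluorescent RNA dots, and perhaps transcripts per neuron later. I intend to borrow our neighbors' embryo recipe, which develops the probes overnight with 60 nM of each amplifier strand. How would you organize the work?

Old brain in paraffin is what catches my attention, because lipofuscin and fixation both add fluorescence. You will need bright dots, which argues against shortening the HCR. Yet the borrowed recipe supplies enough hairpin to risk nonspecific amplification by morning, distorting your ratio.

Leave the incubation at 12 to 16 hours and reduce each hairpin to 6 nM. After separate heating and cooling, bring 1 µL of each 3 µM stock to a combined 500 µL with amplification buffer.

This is one laboratory's starting point, and I know of no validation in dogs. Set up a 6, 20 and 60 nM series on adjoining sections, duplicate it without probes, and settle on the least hairpin that preserves detection of known positive neurons. Add a hairpin-free section to see what the pigment contributes.

Use a quencher and flag remaining autofluorescent cells in a channel containing no dye. Your two markers should seldom label the same neuron.

Absolute transcript numbers remain unvalidated under these conditions. For that later goal, also test digital HCR at 60 nM for 45 to 90 minutes.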